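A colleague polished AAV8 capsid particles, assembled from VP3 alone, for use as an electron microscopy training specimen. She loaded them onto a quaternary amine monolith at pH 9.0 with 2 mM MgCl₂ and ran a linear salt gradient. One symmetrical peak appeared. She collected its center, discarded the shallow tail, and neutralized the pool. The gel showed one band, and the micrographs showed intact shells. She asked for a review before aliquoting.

Aliquot the pool as it stands, and keep the same buffers for the next batch.

A lone AAV8 peak does deserve suspicion when the material is an ordinary vector containing VP1. Some full capsids in such preparations display the negatively charged VP1-unique region on their surface and may transduce less well. They band with normal full capsids in CsCl, and without magnesium they mostly hide within the main anion exchange peak. Running with 10 mM MgCl₂ brings them out as a later peak that can be discarded, whereas 2 mM is unverified for this serotype.

These particles, however, were assembled from VP3 alone. That protein lacks the VP1-unique region, so there is none to expose, and a magnesium screen aimed at that population would only consume sample. Collecting the center of the peak was a sensible cut, and prompt neutralization limited the time spent at alkaline pH. The gel and micrographs address what matters for a training specimen, namely purity and intact shells. No further separation is needed.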